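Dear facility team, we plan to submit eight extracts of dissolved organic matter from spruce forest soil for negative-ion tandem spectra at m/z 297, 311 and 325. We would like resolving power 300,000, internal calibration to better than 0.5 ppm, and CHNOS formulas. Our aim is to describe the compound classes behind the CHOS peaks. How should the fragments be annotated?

Most people would worry first about mass drift, but your internal calibration covers that. We would look harder at the fact that each precursor is identified by one property. When different species agree in that property, they appear as one, under the name you were looking for. Plant geneticists meet this when a related locus gives a PCR band of just the target's length, making an interrupted gene seem intact.

Your peaks will be about 1 mDa wide, or 3 ppm, however accurately their centres are placed. You could therefore attribute classes to sulfur compounds using fragments from something else.

A symmetrical peak with only one CHNOS solution can include ions containing P, Cl or F, and CHOS assignments seem especially prone, though how often is unknown. We suggest calculating every precursor-product difference from measured masses and searching a broad negative-ion loss library, those elements included, at ±0.2 mDa. We would review conflicts with each formula before applying any subformula filter. Peaks whose conflicts recur above decoy levels would be reassigned with more elements, and only consistent precursors would receive class descriptions.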